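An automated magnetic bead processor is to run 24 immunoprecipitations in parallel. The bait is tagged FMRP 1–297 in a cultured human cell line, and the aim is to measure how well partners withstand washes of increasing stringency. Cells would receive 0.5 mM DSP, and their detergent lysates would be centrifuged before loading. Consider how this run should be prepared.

**1. How much of the bait would reach the instrument under this plan?**

Only a minority would. In a human cell line, DSP at 0.5–1 mM shifts most of this fragment into the pellet. The loss comes at the centrifuge, so longer mixing or extra beads on the processor cannot reverse it.

**2. Would close agreement among replicate wells reveal the problem?**

No. Wells can agree closely while all sampling the same small soluble remainder. The loss becomes visible when equal proportions of supernatant and pellet are blotted for the bait.

**3. How should the cells be treated instead?**

Use about 10 µM DSP, which keeps the fragment largely in solution and allows recovery of known partners. Whether it retains more partners than no DSP is an open question. Apply it to washed cells in PBS for 30 minutes at room temperature, then quench in 20 mM Tris, pH 7.5, for 15 minutes. Lyse in ice-cold 1% NP-40 buffer, centrifuge, and fill all 24 positions with supernatant from the 10 µM treatment.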